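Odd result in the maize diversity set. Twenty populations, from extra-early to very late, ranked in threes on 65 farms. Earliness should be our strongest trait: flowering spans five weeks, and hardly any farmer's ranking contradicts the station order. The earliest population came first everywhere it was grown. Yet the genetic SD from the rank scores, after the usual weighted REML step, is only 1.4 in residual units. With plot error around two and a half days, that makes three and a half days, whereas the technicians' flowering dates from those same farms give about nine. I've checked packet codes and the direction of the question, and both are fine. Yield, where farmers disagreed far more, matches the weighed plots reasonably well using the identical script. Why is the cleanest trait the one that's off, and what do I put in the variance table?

Your rankings are too consistent to measure the spread, a problem called separation. Rank models judge distance by how often the order flips, so once it almost never does, ten days looks like thirty. An unbeaten population has no finite maximum likelihood score, so its value depends on the software's penalty or stopping rule, and weighted REML then discounts such uncertain extremes. Hence 1.4 rather than about 3.6. Yield has enough disagreement to escape this.

In the table, report the REML variance from the technicians' dates, about 81 days squared if nine is the genetic SD, with its interval. Footnote the rank estimate as biased downward by near-complete separation. The order is still sound. Don't drop the extreme populations, since that also trims the spread.

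To confirm, rank those dates within farms and run your script, expecting a similarly low SD. Next season, keep recording dates for earliness. With a genetic SD over twice the plot error, rankings could need more than 100 farms per population, and you have about ten.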